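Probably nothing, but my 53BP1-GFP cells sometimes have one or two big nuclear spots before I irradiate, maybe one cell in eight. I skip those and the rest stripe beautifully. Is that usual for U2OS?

Yes, that's normal for U2OS, and one cell in eight is unremarkable. They're almost certainly 53BP1 nuclear bodies, which form around DNA left under-replicated in the previous cell cycle. They appear in G1, typically as one to three large spots, and disappear during S phase.

Skipping them is fine. Apply the same rule before irradiation in every condition and mention it in your methods, bearing in mind that it removes some G1 cells. I'd only look further if the fraction climbed noticeably or many cells developed lots of small foci. With the rest striping beautifully, carry on.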